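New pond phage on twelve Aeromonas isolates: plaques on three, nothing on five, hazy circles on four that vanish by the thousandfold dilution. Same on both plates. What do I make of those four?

Score those four as "clearing without plaques, host status undetermined", separately from your three confirmed hosts. Such haze is often non-productive, but even matching plates cannot rule out replication.

The main possibilities are these:

- The phage adsorbs and kills but cannot spread, through abortive infection or lysis from without.
- Something else in the lysate, such as a bacteriocin or lytic enzyme, thins the lawn. Spot a phage-free filtrate of the propagation host, and phage that has been pelleted and resuspended, to see where the activity lies.
- The phage does replicate, but too inefficiently to form visible plaques before the lawn matures. To look for rare or tiny ones, plate 100 microlitres of the stronger dilutions in full overlays with 0.4% agar and a few millimolar calcium and magnesium.

The most useful single test is growth in broth. Add about 10^5 PFU/ml to a young culture of each isolate, then titre filtered samples on the propagation host at the start and after 24 hours of shaking. Include a known host, a cell-free tube and each isolate alone to reveal resident phages. Run it twice, in duplicate. A reproducible rise beyond titration error and any cell-free change indicates a real, if inefficient, host. Include it in the host range as "amplified in broth without forming plaques". Report a flat or falling count as "no amplification detected under these conditions".

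If plaques never appear, report efficiency of plating as below your detection limit.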